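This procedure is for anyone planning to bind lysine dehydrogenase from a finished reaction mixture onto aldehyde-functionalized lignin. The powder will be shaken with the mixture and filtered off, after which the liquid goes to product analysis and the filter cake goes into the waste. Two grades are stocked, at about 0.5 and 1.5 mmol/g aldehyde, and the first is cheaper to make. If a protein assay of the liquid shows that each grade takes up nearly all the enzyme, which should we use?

1. Decide by protein uptake. Aldehyde density matters when this enzyme has to keep working on lignin, because sparse lignin gives far less activity than dense lignin despite binding nearly all of it. Here the cake is thrown away, so nothing depends on the activity of the bound enzyme, whatever causes its loss.

2. Shake the mixture with the powder and filter it. Lignin can hold enzyme by adsorption as well as through its aldehydes, and either route takes protein out of the liquid in this single pass.

3. Measure protein in the starting mixture and in the filtrate, with your usual blanks. Calculate percentage removal as 100 × (protein offered − protein in filtrate) / protein offered. This is a direct measure of what the job requires.

4. Discard the cake without coating or assaying it, since those steps serve only to make a working catalyst.

5. Choose on cost when removal is equal. With both grades taking up nearly all the enzyme, use the 0.5 mmol/g lignin.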